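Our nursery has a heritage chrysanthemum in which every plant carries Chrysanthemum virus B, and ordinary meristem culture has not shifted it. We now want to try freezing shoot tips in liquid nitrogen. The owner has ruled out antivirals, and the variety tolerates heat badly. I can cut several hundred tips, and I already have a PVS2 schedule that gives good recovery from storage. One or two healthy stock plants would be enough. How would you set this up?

Most people would reuse the storage schedule, but it probably protects infected cells along with the meristem. Instead, lengthen the PVS2 step until only about 3–5% of frozen tips make shoots. With a stubborn virus, shortening it or extending it moderately is likely to cost shoots without curing any, and a long soak without freezing is unlikely to work. This rests on limited potato evidence, so your own assays must confirm it in chrysanthemum.

Condition 1 mm apical tips on 0.3 M sucrose for 24 hours, then 0.7 M for 16. Pilot 120, 135 and 150 minutes in PVS2 at 22°C, shifting the range if needed. Freeze on foil for an hour, thaw in 1.2 M sucrose prewarmed to 40°C, and leave for 20 minutes at room temperature. After a night on 0.6 M sucrose, start recovery with a dark week.

Choose the time by counting organized shoots, since many surviving tips never regrow. If one tip in 100 yields a clean plant, a 95% chance takes ln(0.05)/ln(0.99), or about 300 tips. Screen by RT-qPCR at three months and again after three months under glass.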